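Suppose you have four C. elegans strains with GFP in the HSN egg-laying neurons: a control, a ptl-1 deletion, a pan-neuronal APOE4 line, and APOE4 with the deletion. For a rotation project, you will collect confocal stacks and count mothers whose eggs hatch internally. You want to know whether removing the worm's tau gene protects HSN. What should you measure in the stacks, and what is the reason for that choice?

**1. What should be scored?**

Score the axon's path from soma to vulva, blind, in 80–100 day 3 adults per strain, all lying strictly on their sides. Sterilize them with FUdR from mid-to-late L4 as a precaution against distortion by larvae. A right angle or one ventral segment is normal. An extra turn near 90°, an atypical stretch near 45° or an anterior hook is abnormal. Compare fractions by chi-squared test. Tally blebbing, beading and loss separately, confirming loss independently of GFP.

**2. Why choose this over soma measurements?**

Deleting ptl-1 alone makes the soma look larger and dimmer without increasing internal hatching (bagging). Abnormal paths track bagging across populations, and the deletion partly suppresses both in APOE4 worms.

**3. How well is the reason understood?**

The association is established, but its cause is not. The bends increase during adulthood, which argues against gross guidance errors. They may reflect degeneration, adult growth or a subtle earlier flaw. Report an age-related shape change, and claim rescue only if it ranks all four strains as bagging does in fertile animals.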